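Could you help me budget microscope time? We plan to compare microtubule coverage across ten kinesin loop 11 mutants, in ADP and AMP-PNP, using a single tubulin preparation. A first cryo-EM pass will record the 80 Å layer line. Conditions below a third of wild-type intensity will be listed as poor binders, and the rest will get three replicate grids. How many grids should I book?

Tubulin batch variation needn't inflate the booking, since you have only one preparation. What affects the count is that admission to your second round depends on more than the property under study. Whenever a criterion asks for extra, real cases fall outside it. In young worms expressing APOE4, for example, requiring broken axons or lost neurons misses damage that shows up as bent but continuous axons.

Your extra is regularity. Bound heads straying axially by 15 Å give roughly a quarter of the intensity even at full coverage. Such a mutant would miss your cutoff, leaving you with too few grids and a false poor binder.

Nobody knows how common this is, so reserve up to sixty, plus controls, until the first pass is analysed. Include bare microtubules and saturated wild-type replicates in that pass. Judge coverage from motor density in unselected real-space averages, setting the cutoff from the spread among saturated replicates. Check doubtful cases by co-sedimentation in the same nucleotide and buffer. A weak line with substantial density indicates disorder, and that condition keeps its three grids.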